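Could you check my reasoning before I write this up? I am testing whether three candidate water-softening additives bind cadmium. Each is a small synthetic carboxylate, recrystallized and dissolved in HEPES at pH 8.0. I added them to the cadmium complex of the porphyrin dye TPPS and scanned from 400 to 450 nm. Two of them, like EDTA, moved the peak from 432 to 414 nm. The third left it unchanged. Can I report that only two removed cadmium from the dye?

Yes, you can. A missing 414 nm peak is misleading when protein is present, because protein can bind released TPPS and shift its absorbance toward that of the cadmium complex. Such samples need 0.1% SDS. Yours contain only small synthetic compounds in buffer, so read the spectra as they stand.

Compare each with a reagent blank, and count a rise at 414 nm with a fall at 432 nm as cadmium removal. Report that the third additive removed no detectable cadmium under these conditions, which leaves weak or slow binding possible.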